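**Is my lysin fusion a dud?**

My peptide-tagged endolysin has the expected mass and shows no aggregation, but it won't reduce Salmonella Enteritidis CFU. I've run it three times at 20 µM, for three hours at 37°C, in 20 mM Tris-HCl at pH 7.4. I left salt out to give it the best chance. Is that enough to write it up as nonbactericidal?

Not yet, because all three repeats tested the same environment. Even without salt, Tris at 7.4 can conceal killing that appears in HEPES at 7.4 or Tris at 8.0.

Make both buffers at both pH values (20 mM, adjusted at 37°C), each with a storage-buffer control. Neutralize and plate at 0, 1, 3, 6 and 12 hours. Where controls stay viable, look for log10(control/treated) of at least one, reproduced in three independent cultures. That would mean conditional activity. The evidence for such rescues is narrow, so if nothing works, list your conditions and move on.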